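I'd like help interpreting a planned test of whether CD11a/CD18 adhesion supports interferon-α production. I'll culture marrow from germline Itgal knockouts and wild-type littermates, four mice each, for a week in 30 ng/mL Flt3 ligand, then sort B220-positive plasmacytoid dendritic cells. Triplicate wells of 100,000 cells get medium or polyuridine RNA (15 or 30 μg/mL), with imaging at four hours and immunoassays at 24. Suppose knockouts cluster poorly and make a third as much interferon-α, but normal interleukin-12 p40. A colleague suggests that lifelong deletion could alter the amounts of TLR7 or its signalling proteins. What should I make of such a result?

For the adhesion interpretation to be wrong despite clean controls, the knockout cells would have to enter the assay already poor at making interferon-α, with weak clustering merely accompanying that defect. Medium-only wells and littermate comparisons would not reveal this.

The first candidate is a shortage of TLR7 or its signalling proteins. However, interleukin-12 p40 induction by polyuridine also requires RNA uptake, TLR7, MyD88 and IRAK4. A shortage large enough to remove two thirds of the interferon should generally reduce p40 too, particularly at the lower dose. Normal induction at both doses therefore makes a general sensing defect unlikely, and also argues against substantial cell death.

The p40 result cannot exclude a deficit confined to the interferon branch, such as low IRF7. Yet there is no particular reason to expect loss of a surface integrin chain to deplete that protein selectively in cells freshly differentiated under identical conditions. By comparison, CD11a/CD18 directly mediates cell contact, and interferon production by these cells is known to depend on contact and local feedback. Lower IRF7 after stimulation could itself follow from lost adhesion, so any comparison of protein amounts should use unstimulated cells.

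The other candidate is the sort, since B220 alone does not guarantee equally mature plasmacytoid cells. Explaining the result by composition would require roughly threefold fewer competent cells in the knockout wells. That is unlikely in B220-positive cells from matched Flt3 ligand cultures, and would be readily visible with Siglec-H or BST2 staining.

The result would support the conclusion that CD11a/CD18 promotes clustering and is needed for full interferon-α production, while TLR7 sensing and the p40 response remain intact. It would not separate physical contact from signalling through the engaged integrin. Acute CD11a blockade in wild-type cells would be a useful confirmation, but the colleague's suggestion does not overturn the reading.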